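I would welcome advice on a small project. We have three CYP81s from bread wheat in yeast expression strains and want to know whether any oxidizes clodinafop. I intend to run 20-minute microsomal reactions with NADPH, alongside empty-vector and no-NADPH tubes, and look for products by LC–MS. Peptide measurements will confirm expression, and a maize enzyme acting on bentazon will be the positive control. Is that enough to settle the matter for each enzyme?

It is enough to establish a positive, but a blank would remain open. With certain wheat CYP81s, clodinafop can yield a little product in day-long yeast cultures while microsomes yield none that is detectable. The longer exposure may be the reason. Neither confirmed expression nor a bentazon control validates a clodinafop negative, so I would extend the plan.

First, add an enzyme known to oxidize clodinafop, if you can obtain one. If it gives clear product in microsomes and your negative controls are clean, report blank candidates as below that assay's detection limit.

Failing that, take every blank into whole cells. Add clodinafop at 25 µM to 1 mL of induced culture and incubate for 24 hours at 30 °C. Treat an empty-vector culture identically and compare the supernatants by LC–MS, watching for small peaks.

Count product above that control as turnover, without deriving a specific activity from it. If both formats show nothing, check clodinafop stability and cell extracts, and only then write that no activity was detected under these conditions.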